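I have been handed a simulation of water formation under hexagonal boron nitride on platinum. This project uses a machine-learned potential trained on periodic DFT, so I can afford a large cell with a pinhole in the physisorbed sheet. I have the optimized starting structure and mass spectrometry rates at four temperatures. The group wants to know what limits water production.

A barrier computed beneath a weakly bound sheet depends on the sheet's lateral position, which is usually unknown during reaction. Swapping DFT for a fitted potential does not change that. If I simply minimize everything, I assume the sheet can slide for each intermediate, and that assumption could be worth over half an eV. Freezing it would stop it rising over adsorbates.

So I need two sets of reaction paths from my starting structure. One leaves the sheet free, with its sliding logged. The other holds every boron and nitrogen atom at its initial x and y while z relaxes. Adsorbates and upper metal layers move in both. I will spot-check both against DFT.

Each set must include hydrogen entering and water leaving through the pinhole, and each feeds its own kinetic model through k = (k_BT/h) exp(−ΔG‡/k_BT), with pressure and site area factors. Scaling forward and reverse constants together will show which steps control production. I will name a limiting step only if both models pick it.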